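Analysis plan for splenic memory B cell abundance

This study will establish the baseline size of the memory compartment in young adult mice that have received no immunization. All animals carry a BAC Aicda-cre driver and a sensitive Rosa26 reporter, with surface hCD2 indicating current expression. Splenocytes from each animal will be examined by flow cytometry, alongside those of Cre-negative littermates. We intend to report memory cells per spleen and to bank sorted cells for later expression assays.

A permanent Aicda label can be acquired during B cell development, so at this age most labeled mature cells may be naive. Neither a CD93 exclusion nor Cre-negative littermates will expose them. Reports of this background are inconsistent, and anyone following this plan should measure it in their own colony.

We will first tabulate, per animal, the labeled frequency among T2 cells (b) and among mature non-germinal-center cells (f). The ratio b/f will serve as an approximate developmental contribution, under the assumptions of stable labeling and equal survival.

No cell will count as memory on its label alone. Among CD3⁻CD138⁻CD93⁻CD43⁻CD38⁺GL7⁻ B cells that are reporter⁺hCD2⁻, the primary endpoint will be IgM⁻IgD⁻ cells with detectable IgG or IgA. The secondary endpoint will be non-marginal-zone IgM⁺ cells positive for CD73, CD80 or PD-L2. We accept that marker-negative memory will go uncounted.

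Banking will use the same gates, with spleens pooled as necessary. Enrichment will be judged by the frequency of mutated JH4 intron sequences relative to unlabeled naive and germinal center cells.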